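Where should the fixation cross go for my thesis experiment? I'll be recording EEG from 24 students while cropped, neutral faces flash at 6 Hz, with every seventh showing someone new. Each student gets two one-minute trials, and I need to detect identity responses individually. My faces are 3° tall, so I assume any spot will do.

Put it just below the nasion, but enlarge the faces first. Tiny faces don't make every spot equivalent. At 3°, the identity response weakens, and in two minutes most young adults reach significance at only some positions. Your 6 Hz peak will almost always pass regardless, hiding the trouble.

Detection flattens out around 6.7°. At that size, fixation below the nasion picks up most people's responses, though it isn't proven better than other positions. Resizing costs almost nothing, so run your thesis with faces 7–12° tall.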